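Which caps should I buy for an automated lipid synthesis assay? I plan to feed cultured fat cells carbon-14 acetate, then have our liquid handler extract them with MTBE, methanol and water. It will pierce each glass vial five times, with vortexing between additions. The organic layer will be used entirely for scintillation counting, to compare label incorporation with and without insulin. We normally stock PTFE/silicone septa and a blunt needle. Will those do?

A hasty answer would condemn your septa and have you rebuild a setup that suits this assay.

The worry comes from mass spectrometry. When PTFE/silicone septa are pierced repeatedly and vortexed with MTBE, they put polysiloxanes into the extract, and these appear as intense LC-MS peaks. For that work, plain PTFE discs and a conical side-port needle are the remedy.

Your extracts may well pick up the same material, but all of each extract goes into a scintillation counter. You are measuring radioactive decay from the labeled lipids. Trace polysiloxanes carry no label and add no counts, however they get into the vial.

Changing closures would also cost you something. Plain discs do not reseal, so you would have evaporation to check, and your blunt needle would occasionally core them, clogging the syringe or dropping debris into a sample. You would take on those problems to remove peaks that your detector never records.

Buy your usual PTFE/silicone septa, keep the needle, and run the insulin comparison with your normal counting controls.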